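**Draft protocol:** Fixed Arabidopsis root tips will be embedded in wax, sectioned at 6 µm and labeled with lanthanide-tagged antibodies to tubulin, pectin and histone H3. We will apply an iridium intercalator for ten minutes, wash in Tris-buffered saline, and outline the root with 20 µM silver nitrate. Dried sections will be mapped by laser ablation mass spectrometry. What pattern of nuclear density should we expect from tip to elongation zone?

**Comments:** The draft treats two successive stains as independent. Separate readouts cannot guarantee that, because reagents sharing a specimen may come out of solution together. Their deposit then registers under both labels.

Real nuclei should become sparser as the cells elongate. Stray iridium deposits would add to the count, and if scattered evenly, would matter most where nuclei are few. The decline would then look shallower than it is.

The specific concern is that silver nitrate, used after iridium on paraffin sections of fixed cells, can yield flakes of both metals at just 10 µM. The mechanism is unexplained, and roots would need their own test, but a clear silver outline would be no reassurance. I suggest these changes:

1. Omit silver from every iridium-stained section.
2. After the intercalator, wash for five minutes in Tris-buffered saline, dip in doubly distilled water and dry overnight.
3. Outline the root by averaging the scaled tubulin and pectin channels, provided both stain well.
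4. Confirm that iridium follows histone H3.
5. If silver proves essential, first compare spare sections given each stain alone and both, washing with water before silver and starting near 10 µM. Accept the pairing only if flakes are absent and the nuclear pattern is preserved.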